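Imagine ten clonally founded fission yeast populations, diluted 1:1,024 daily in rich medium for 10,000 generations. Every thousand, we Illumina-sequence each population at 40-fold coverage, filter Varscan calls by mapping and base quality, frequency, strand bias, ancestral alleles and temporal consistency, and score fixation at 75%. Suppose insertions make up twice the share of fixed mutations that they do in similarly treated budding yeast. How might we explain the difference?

The natural explanation is that the two yeasts supply different mutations for evolution to work with. Small indels arise largely through replication slippage, and their number and direction depend on a genome's repeats and on how its repair machinery handles the slipped strands. Fission yeast's spontaneous indels lean towards insertions more than budding yeast's do.

Before accepting that, we should ask whether false calls could have produced the excess, since indels in low-complexity sequence are easily miscalled. To count as fixed, however, a variant must appear in about 30 of 40 reads, pass the quality and strand filters, be absent from the ancestor and behave consistently over time. Random errors come nowhere near that frequency. A repeat that is systematically misread would also be misread in the ancestor and the early samples, and so be removed. A contaminant abundant enough to reach 75% would bring a sudden block of variants and displace earlier fixations, failing the temporal check. A few bad calls may survive, but doubling the insertion share would take many, and the budding yeast data have been treated similarly.

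We can therefore take the difference as real, with mutational bias as its likeliest cause. In these asexual populations, many mutations fix by hitchhiking and so mirror the mutational supply. Where selection favours losing a gene, a frameshifting insertion serves as well as a deletion or a stop codon, so the species that generates more insertions will also fix more.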